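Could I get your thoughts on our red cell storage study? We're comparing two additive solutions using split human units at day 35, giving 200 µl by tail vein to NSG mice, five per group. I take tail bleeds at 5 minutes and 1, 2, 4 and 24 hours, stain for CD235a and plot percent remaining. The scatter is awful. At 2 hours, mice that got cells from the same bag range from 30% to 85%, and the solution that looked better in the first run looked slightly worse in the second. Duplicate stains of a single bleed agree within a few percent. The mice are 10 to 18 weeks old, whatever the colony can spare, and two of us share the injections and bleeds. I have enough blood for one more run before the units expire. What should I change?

My best bet is that the scatter comes from differences between mice, so I would put both solutions into every mouse. Your duplicates largely clear the staining, and NSG mice retain macrophages that remove human red cells quickly and at variable rates. Five per group probably can't resolve a modest storage effect, so the reversal tells you little.

1. Label the two halves of each unit differently, for example with CFSE and CellTrace Far Red, wash them identically, and mix 1:1. Swap dyes in half the mice to cancel labeling effects. Check brightness and hemolysis on a small aliquot first, since hemoglobin quenches fluorescence and washing can remove fragile cells.
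2. Give all ten mice 200 µl of mixture at a fixed hematocrit, around 40 to 50%, remixing before each injection. Within the CD235a gate, divide the ratio of the two labels by their ratio in the injectate. This cancels dose differences and avoids relying on the 5 minute sample. Human cells are already leaving the circulation by then, so calling it 100% hides early loss and turns small timing differences into scatter.
3. Use one sex and the narrowest weight range available, spreading any remaining differences across units and dye assignments.
4. Have one person do every injection and the other every bleed. Take the first bleed at a fixed time, ideally 2 to 3 minutes. Warm the tails, record actual bleed times, and decide beforehand to exclude injections with resistance or a bleb.
5. Choose one primary endpoint, such as the log ratio at 2 hours, and collect at least 1,000 human events per sample. Summarize by donor, since donors are the replicates for any general claim about the solutions.

If you can spare a little blood, try two mice first with one bag split between both dyes. A ratio that stays near 1 while overall clearance differs shows that the pairing works.

If labeling fails, keep separate groups, randomize within age and weight matched pairs, and use as many mice as the blood allows. Match cell doses, since smaller ones can clear faster. If available, add 20 µl of washed fluorescent mouse red cells per dose, and calculate recovery as the human-to-tracer ratio in blood divided by the injected ratio. Either way, measure hemolysis and ATP in each bag so you have an independent comparison.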